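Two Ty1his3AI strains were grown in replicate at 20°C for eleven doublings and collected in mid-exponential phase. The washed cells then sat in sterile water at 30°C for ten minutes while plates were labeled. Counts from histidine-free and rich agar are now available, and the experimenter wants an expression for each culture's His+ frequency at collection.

Most people would divide His+ colonies by viable colonies, correcting for dilution, and that is right here. It misrepresents the original frequency when cells regrow before plating. If each doubling retains a proportion w of that frequency, then g doublings give f1 = f0 × w^g. Ten minutes in water allows essentially no growth, so g is effectively zero and f1 = f0. Collection also preceded stationary phase, when apparent rates can sink severalfold. Calculate each titer as colonies × dilution factor / volume plated, and report the His+ titer divided by the viable titer.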